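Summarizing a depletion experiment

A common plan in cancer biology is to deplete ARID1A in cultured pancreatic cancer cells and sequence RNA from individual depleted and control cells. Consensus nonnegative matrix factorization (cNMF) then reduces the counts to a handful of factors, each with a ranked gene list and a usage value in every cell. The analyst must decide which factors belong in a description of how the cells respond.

A summary restricted to recognizable pathways would omit real biology. Such cultures yield a recurrent factor that lacks a dominant pathway and has weak coexpression, yet captures nonrandom differences. Calling it a state also misleads, because its high-usage cells are less alike than those of coherent programs.

Shuffle each gene independently across cells and refit, 30 times. Look for lower similarity among the factor's top cells than shuffled factors give. Since whether technical factors also pass is unsettled, seek support from independent datasets or chromatin accessibility. Keep the factor in the summary, without a state name.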